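CRISPR interference is meant to silence a chosen bacterial gene by parking a protein on its DNA. Guides that pair with the template strand are often considered duds, and so make tempting controls. Yet they repress slightly, and for genes where dose matters greatly, such as ribosomal genes, that can improve survival under stress.

The general point is that a tool which fails at most jobs may only be weak. Give it a responsive enough target and the supposed blank has an effect of its own.

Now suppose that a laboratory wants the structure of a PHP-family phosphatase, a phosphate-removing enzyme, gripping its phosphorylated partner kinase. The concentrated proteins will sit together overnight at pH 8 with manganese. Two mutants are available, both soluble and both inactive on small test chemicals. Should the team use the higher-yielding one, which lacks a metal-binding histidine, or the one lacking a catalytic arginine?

Again, inactivity on one target is being assumed for another. The mutant corresponds to the weak guide, the test chemicals to indifferent genes, and the kinase to the responsive one. A night together could remove the very phosphates that the team hopes to see. The mechanisms differ, however: here, contact with the partner may prop up a damaged active site, or a slow enzyme may just have time to finish.

No analogy can pick the residue. Evidence from a single enzyme indicates that a histidine mutant can ignore small substrates yet strip its kinase about as completely as the normal protein, whereas the arginine mutant is inactive on both. Start with the arginine mutant, then. Incubate it overnight with kinase at the intended concentrations, beside normal-enzyme and enzyme-free samples, and proceed if antibody staining shows as much phosphotyrosine per kinase as in the enzyme-free tube.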